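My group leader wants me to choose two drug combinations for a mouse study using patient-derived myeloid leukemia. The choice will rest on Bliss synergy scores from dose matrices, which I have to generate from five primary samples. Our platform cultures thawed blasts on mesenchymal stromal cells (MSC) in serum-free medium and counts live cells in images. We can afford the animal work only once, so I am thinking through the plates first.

Each synergy score depends on counts from vehicle, single-drug and combination wells. If I add blasts in fresh medium, the stroma may detach and trap them in uncountable clumps. An undercounted combination well would then look synergistic, and I could send the wrong pair into mice.

I will therefore prepare conditioned medium for every sample. Three days before thawing, I will rinse spare MSC dishes at about 70% confluence with PBS and switch them to screening medium. The assay plates get washed MSC in 4 µL of fresh screening medium one day before thawing.

On the day, I will centrifuge the dish medium, suspend the blasts directly in the undiluted supernatant, and gently add 2 µL per well without aspirating. That makes one third conditioned medium. Dosing follows at 24 hours, and imaging 72 hours afterward.

Before scoring, I will review the monolayers and vehicle counts, repeating any screen with strong detachment. Evidence for this approach is limited, so I will also check that single-drug curves match between fresh and conditioned medium where both layers hold.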